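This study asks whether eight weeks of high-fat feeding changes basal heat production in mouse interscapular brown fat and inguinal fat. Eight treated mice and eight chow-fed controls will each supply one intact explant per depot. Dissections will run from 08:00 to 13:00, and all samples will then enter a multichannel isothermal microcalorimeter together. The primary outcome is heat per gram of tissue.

Every explant will be held at 37 °C from excision until loading, for six hours at most, in high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Both depots keep approximately their fresh output this way, so cooling is unnecessary. Ice lowers the very outcome we are measuring. Brown fat can lose about half its basal heat even in BIOPS preservation buffer, and equilibration in the instrument does not restore it.

Diet groups will alternate in dissection order. After about 45 minutes of equilibration, we will calculate (sample heat − medium-only blank heat) / tissue mass over a common window ending before any cumulative curve flattens. Diets will be compared within each depot.

Because support for warm holding is limited, modest losses remain possible. A preliminary run will therefore load chow-fed tissue harvested five hours earlier beside comparable fresh tissue. We will report each depot's held-to-fresh ratio of basal heat per gram with its confidence interval. Isoproterenol responsiveness will not serve as an acceptance criterion, since it persists when the baseline is depressed.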